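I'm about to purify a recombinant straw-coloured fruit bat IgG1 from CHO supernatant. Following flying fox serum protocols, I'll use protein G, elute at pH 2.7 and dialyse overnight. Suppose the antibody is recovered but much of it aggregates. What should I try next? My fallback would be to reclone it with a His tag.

Before recloning, look at what narrowed your options. It was a result from many kinds of molecule together, and such results can mask a minority with different habits. Serum may contain several subclasses, and you have one. You could spend weeks on a tag while overlooking protein A, which typically elutes a little more gently.

Recombinant black flying fox IgG1 purifies on both resins even though serum favours G, conceivably because of that subclass mixture. Your bat needs its own check.

Compare its protein A contact residues at the CH2–CH3 junction with human IgG1. If most are conserved, try a small column, eluting in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, and neutralising at once. Look for heavy chain in the flow-through and eluate. Milder acid may not cure aggregation, so compare both preparations by size exclusion before committing.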